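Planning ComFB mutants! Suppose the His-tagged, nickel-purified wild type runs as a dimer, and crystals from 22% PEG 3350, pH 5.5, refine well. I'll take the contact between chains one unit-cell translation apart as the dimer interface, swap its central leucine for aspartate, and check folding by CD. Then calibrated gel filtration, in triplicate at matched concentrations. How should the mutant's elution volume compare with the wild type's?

The expected shift to later elution depends on the leucine lying in the interface that holds the dimer together in solution. Good refinement shows that the contact exists in the crystal, CD shows that the mutant folds, and calibration makes the elution volumes reliable. None of these checks whether the correct contact was chosen.

Chains one unit-cell translation apart have the same orientation. Their contact therefore joins one face of the first chain to a different face of the second, leaving the same faces available for a third chain and a fourth. Such a contact builds an endless row, as a lattice requires. A discrete homodimer almost always has a twofold rotation, exact or approximate, that closes the assembly. If the translational contact were strong in solution, it would tend to produce a concentration-dependent series of oligomers. It is thus very probably crystal packing, favoured by concentrated protein and PEG.

The leucine could happen to contribute to the real interface as well, or the aspartate could destabilise the protein, but neither is the expected result for an exposed packing residue with an unchanged CD spectrum. One extra charge should also have little effect on elution at ordinary salt concentrations.

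The mutant should elute at essentially the same volume as the wild type, still as a dimer. That result would say nothing against dimerisation or the importance of the true interface. Before making it, the other chains in the asymmetric unit and the symmetry mates should be searched, for example with PISA, for a twofold-related partner with substantial, conserved buried surface. A central residue there is the appropriate target, with the original leucine mutant serving as a negative control. SEC-MALS would confirm that the wild type has a dimer's mass and that any later peak is a monomer.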